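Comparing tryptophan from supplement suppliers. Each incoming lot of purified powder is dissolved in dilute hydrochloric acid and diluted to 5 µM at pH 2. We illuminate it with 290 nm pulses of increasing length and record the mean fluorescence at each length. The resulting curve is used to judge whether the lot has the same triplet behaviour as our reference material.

1. Include 40 mM HEPES in every sample (0.477 g per 50 mL), adjusting with HCl before topping up. In acid alone, light apparently turns dim cations into brighter zwitterions, and the signal climbs over 0.5–10 µs. That climb can cancel the triplet decay and make different lots look alike.
2. Keep the HEPES even though pH 2 is far below its buffering range. Its job is evidently to speed proton exchange, so that the brighter form cannot accumulate.
3. Test the reference with 0–40 mM HEPES at full power. Require the shape to stop changing, because a falling curve can still conceal some brightening.
4. Measure at about 1% duty cycle across 5–90 kW/cm², and include a deoxygenated aliquot, because removing oxygen enlarges the triplet signal.
5. Fit each lot's curves together with a triplet, a radical and a slower dark state, since all three reduce emission.
6. Enter the fluorescence lifetime for pH 2. The neutral value of 3 ns makes intersystem crossing appear up to three times too slow.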